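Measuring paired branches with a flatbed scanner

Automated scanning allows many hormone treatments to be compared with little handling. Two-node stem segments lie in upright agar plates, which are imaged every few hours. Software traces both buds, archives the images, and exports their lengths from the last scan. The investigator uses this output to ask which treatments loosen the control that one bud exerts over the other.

However precise, the last scan cannot distinguish shoots that grew together from shoots that took turns. A dominant shoot may arrest, allowing its inhibited partner to reach a similar size.

Export the whole series and trace apical against basal length for every segment. Count diagonal tracks, tracks that remain near an axis, and tracks that swing from an axis toward the diagonal. Only the first kind suggests weak competition, while the third fits strong inhibition followed by release. How often treatments produce this handover is unknown, so compare these counts before interpreting final symmetry.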